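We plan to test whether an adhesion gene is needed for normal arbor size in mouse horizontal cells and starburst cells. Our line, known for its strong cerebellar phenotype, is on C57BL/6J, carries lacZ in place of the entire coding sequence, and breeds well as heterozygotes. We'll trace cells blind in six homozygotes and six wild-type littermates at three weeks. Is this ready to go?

A lacZ mutant used to sort affected from unaffected cells raises the question of whether any activity survives. Even a small remainder can keep the less demanding cells looking healthy. The Sema6a LacZ trap apparently does this, sparing OFF starburst cells that a germline deletion shows to need the gene.

For that to happen, though, the animal must retain sequence from which to make the protein. A trap usually leaves coding exons that splicing can reconnect. Your allele replaces them all, so no transcript from it can encode the protein, and you already have the deletion that I would otherwise request.

Go ahead with the littermate comparison. If one cell type is normal, report that it reaches normal arbor size without this gene at three weeks, within the precision of your measurements.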